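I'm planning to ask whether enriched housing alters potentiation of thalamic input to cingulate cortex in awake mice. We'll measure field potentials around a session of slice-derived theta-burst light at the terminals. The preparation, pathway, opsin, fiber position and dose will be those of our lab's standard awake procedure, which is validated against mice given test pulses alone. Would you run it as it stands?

Yes. The risk comes when a slice protocol enters an awake preparation untested. Theta-burst applied to orbitofrontal cortex, for example, does little to striatal responses in one session, and experience varies between labs, so each preparation needs checking. Yours has already had that check, with the same pathway, opsin, site and dose.

Randomize cages to housing conditions and include your usual test-pulse controls in both. Calculate one change from baseline per mouse, then compare the potentiation above controls between conditions, allowing for cage. Keep your theta-burst settings as they are.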